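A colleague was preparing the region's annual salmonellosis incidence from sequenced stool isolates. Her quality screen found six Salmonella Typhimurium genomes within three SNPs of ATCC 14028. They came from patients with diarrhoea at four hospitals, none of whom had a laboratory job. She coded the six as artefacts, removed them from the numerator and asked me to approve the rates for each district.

Most people would start by filtering out control strain matches, but these six patients should go back in as provisional cases. Descendants of ATCC 14028 occur in livestock, produce and rivers, and they infect people while still matching laboratory stocks across the core genome. Removing a patient requires independent evidence of contamination.

Ask every laboratory that handled each specimen which controls it used and when. Contamination is unlikely if the strain was absent, and more plausible if both were handled manually together. Inspect the whole assemblies, excluding contaminating DNA. Engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Usually you will find neither, which settles nothing.

Then verify the sources, dates and places of related isolates, and ask the patients about food, animals and indirect laboratory contact. Have fresh specimens tested independently where still useful, or reculture the originals.

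Calculate the rates with all six included and their sources marked unresolved. Their similarity alone does not make them an outbreak.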